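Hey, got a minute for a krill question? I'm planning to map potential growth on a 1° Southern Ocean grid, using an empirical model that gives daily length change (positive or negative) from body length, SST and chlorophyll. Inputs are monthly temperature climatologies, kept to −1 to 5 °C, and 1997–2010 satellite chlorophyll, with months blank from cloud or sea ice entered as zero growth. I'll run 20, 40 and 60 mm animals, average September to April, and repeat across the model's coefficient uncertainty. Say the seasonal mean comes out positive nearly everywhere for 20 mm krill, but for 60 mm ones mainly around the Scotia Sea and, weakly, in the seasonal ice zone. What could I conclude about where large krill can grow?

The final number starts as chlorophyll seen by a satellite, becomes a daily length change, and is then averaged over eight months. At the first step, everything beneath ice or cloud is left behind. At the second, observed months can give growth or shrinkage, but blank months can give only zero. Large krill need more food to break even, so lean months that barely hold back a 20 mm animal can shrink a 60 mm one.

At the averaging step, zeros dilute the mean without changing its sign, so a positive cell says only that growth was positive over the visible months. Cloud gaps should be fairly scarce in a multi-year climatology and can hide good months as well as bad. Ice gaps are systematic: they remove much of spring and autumn, when water-column food is low, while retaining the summer bloom.

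As a rough illustration, three visible months at +0.05 mm per day and five zeros average about +0.02. Shrinkage of just 0.03 mm per day in the hidden months cancels that, and 0.1 turns it into about −0.04. Such rates are plausible for this kind of model at 60 mm with little food. Ice algae could offset some loss, but the inputs do not measure them, and varying the coefficients never alters the imposed zeros.

The map therefore supports potential growth of large krill around the largely ice-free, productive Scotia Sea, but does not establish net September to April growth in the seasonal ice zone. That weak positive is probably produced by omitting lean months, and supports only growth during open water. Map the number of observed months, interpolate cloud gaps, and rerun ice-covered months with near-freezing temperatures and zero to low chlorophyll. Much of the ice zone will probably turn neutral or negative for 60 mm animals, while the Scotia Sea core should persist.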